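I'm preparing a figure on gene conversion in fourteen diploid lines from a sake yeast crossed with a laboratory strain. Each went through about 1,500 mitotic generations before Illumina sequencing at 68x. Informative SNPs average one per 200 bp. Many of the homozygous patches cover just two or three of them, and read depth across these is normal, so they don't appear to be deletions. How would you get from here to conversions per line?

Leave those little patches out of the figure for now. Heterozygous sites miscalled together from the same reads can have perfectly normal depth. Count patches with ten or more SNPs before merging, which means roughly 2 kb in your cross, and accept that some real conversions will be missed.

Then check that provisional boundary by sequencing complete four-spore tetrads from several of the fourteen lines. Only 4:0 segregation confirms a patch. Reset the boundary just above the largest SNP count that the spores contradict, apply it throughout, and show smaller patches separately only when independently confirmed.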